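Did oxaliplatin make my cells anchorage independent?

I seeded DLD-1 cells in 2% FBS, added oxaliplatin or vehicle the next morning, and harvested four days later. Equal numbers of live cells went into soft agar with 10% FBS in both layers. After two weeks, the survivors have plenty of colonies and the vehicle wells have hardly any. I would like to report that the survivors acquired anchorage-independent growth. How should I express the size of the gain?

Best answer: You need another control before claiming that anything was acquired. Several days in low serum can nearly abolish colony formation in a competent line, even when the agar contains 10% FBS. Your drug may have preserved an ability that the vehicle cells lost.

Repeat your 2% pair alongside untreated cells kept in 10% FBS from seeding, ideally with a drug arm at 10% too. Keep the 2% control, because a full-serum control alone could hide the drug's effect. Match the timing, harvest everything identically into 10% serum, and plate equal viable numbers in triplicate.

Read the full-serum untreated wells first. If they grow and viable 2% controls do not, preculture suppressed your baseline. If neither grows, check viability, the gel, and the line.

Divide colonies by viable cells plated, then subtract vehicle from treated efficiency within each serum level. Fold changes are unstable near zero. If survivors exceed only the 2% control, report increased growth under that condition.

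Evidence for this suppression is limited to one line, so let these controls decide whether it applies to yours.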